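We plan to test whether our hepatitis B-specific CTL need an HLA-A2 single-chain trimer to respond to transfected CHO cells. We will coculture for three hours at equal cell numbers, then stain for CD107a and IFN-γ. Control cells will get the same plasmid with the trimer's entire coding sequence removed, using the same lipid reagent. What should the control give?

Whenever a disabled construct defines zero, I ask whether it could still do some of its job, because a sensitive response can magnify a small remainder. That is a real difficulty with these trimers. The hotspot mutant K66A can still activate hepatitis B E183-specific CTL, probably because a weakened ligand suffices, and it can lower another trimer's surface level. People who need a displayed but unrecognised trimer should start with V152E, which silences those CTL and an unrelated TCR.

Residual recognition needs a molecule to recognise, however. Your control encodes no trimer, and hamster cells have no HLA-A2 of their own. Expect background staining, which is the right baseline for asking whether the trimer is needed. Run the comparison as planned.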